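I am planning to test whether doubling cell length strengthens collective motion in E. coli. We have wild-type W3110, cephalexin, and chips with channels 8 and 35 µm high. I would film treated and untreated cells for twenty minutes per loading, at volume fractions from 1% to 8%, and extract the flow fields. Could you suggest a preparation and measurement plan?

The main change I would make is to use W3110 Δflu for both short and long cells. Those who elongate the wild type find that cephalexin can increase its clumping considerably, so your two samples could differ in stickiness as well as length.

The deletion removes Antigen 43, which mediates this strain's everyday aggregation. The untreated mutant behaves much like its parent in collective motion and chemotaxis, and it swims normally when elongated. I recommend it because it has worked in this assay, although how much of the drug's extra clumping it prevents has not been measured against the parent.

First, grow two cultures in tryptone broth at 34 °C to an OD600 of 0.7. One hour before harvesting, add 0.01% cephalexin to one of them. Its cells should average about 4 µm, against 2 µm in the other.

Next, give both the same washes and concentrate each to 8% by volume. Allow for cell size, since you need roughly half as many long cells.

Then examine both by microscopy for the entire twenty minutes. Count groups whose members stay attached, leaving out packs that swirl together and separate. Do this even with the mutant and even if swimming looks perfect, because neither guarantees dispersal.

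If either sample clumps, try clearing out debris or lengthening cells without cephalexin, and repeat the inspection. Should you prefer to try your existing wild type first, keep it only if both samples pass this same test.

Finally, run the density series, pairing lengths at the same volume fraction and channel height. In the mutant, expect collective motion to rise more slowly with volume fraction for long cells at 35 µm, as it does across heights of 30 to 50 µm. Expect the lengths to behave alike at 8 µm. If dispersed long cells give weaker flow in the deeper chip, report it as the effect of length.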